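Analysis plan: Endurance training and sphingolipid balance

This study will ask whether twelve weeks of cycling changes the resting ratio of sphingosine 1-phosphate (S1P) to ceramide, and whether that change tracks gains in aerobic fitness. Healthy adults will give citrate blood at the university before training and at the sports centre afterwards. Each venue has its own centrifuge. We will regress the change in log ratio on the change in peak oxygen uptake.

Both venues will spin blood immediately at 1500 g for 10 minutes, since unequal preparation could mimic a training effect. Simply spinning harder need not minimise S1P: 20 minutes at 2000 g or above reads slightly higher than a moderate spin that leaves few platelets.

As this varies across laboratories, each venue will first compare both spins on several split donations, recording S1P and platelet counts. Should many platelets remain, we will re-spin separated plasma at 15,000 g for 10 minutes before freezing and compare afresh. We will then lock one procedure for both visits.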